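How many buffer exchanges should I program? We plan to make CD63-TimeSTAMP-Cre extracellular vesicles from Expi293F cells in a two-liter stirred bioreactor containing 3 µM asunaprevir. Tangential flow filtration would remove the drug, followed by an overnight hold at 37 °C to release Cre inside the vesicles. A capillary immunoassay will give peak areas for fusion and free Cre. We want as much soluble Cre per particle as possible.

Change the culture medium before you worry about the filtration program, and leave asunaprevir out from transfection through purification. When these cells make this construct with the drug, the purified vesicles hold full-length fusion and almost no free Cre. Even three days at 22 or 37 °C releases no more. Extra exchanges are a poor bet, because the protease may simply be inactive in isolated vesicles.

A drug-free run gives you free Cre along with some remaining fusion, so expect both peaks on your capillary trace. Their proportion is set by the time you have isolated the vesicles, which makes the overnight hold unnecessary. Load equal particle numbers and report the free Cre peak area per particle. A small side flask with 3 µM drug will identify the uncleaved peak.

If you have time to reclone, replace TimeSTAMP with the Synechocystis DnaB mini-intein carrying C1A and S155D. It loads more free Cre, although it also cleaves incompletely. Otherwise, run your current plasmid without drug, harvest at about 48 hours and assay straight after filtration.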